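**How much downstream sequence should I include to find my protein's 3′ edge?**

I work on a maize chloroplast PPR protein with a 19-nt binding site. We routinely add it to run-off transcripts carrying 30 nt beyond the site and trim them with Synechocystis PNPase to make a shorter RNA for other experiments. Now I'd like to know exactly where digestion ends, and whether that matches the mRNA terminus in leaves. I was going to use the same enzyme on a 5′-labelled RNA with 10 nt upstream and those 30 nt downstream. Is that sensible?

**Best answer**

Yes, keep that design.

A tail is a worry when nobody knows whether the protein can stop PNPase. The enzyme can engage the tail and run through a short bound site, apparently pushing the protein off. For an untested protein, I would first end the RNA 0–1 nt after the site and score full-length survival. Your routine trimming, however, already shows that this protein stops this enzyme on this tail. You also need the tail, because an RNA ending at the site cannot reveal a boundary.

1. Prepare the 59-nt RNA with a 5′ label and a 3′ hydroxyl, and gel-purify it.
2. Bind it under your established conditions. If you need a small-scale starting point, incubate trace RNA with about 1 µg protein in 15 µL for 20 minutes on ice.
3. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with magnesium and phosphate at 2 mM each.
4. Include untreated RNA, a protein-only lane to reveal contaminating nucleases, and a digest with BSA replacing your protein. Also run a protein dilution series and a nonbinding RNA of similar length and composition.
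5. Stop the reactions and resolve them on a denaturing sequencing gel beside RNA size markers. Remember that alkaline ladder fragments carry 3′-terminal phosphates and run slightly faster than your products.
6. Find the shorter band that grows with protein dose and is absent from the controls. Subtract 29 nt, your upstream flank plus the site, from its length to get the distance between the site and the stop.
7. Compare that position with the leaf terminus.

Experience with PNPase stalling varies between labs, so use a brief time course to check that the band persists at trace RNA concentrations. A matching end would support a role in defining the terminus, although it would not prove that the protein stabilizes the mRNA in the plant.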